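Pyrenesulfonyl chloride is supposed to make amines fluorescent so that each can be measured as one chromatographic peak. I read that histamine can give three, all equal in mass and probably isomers. An analyst trusting the well-behaved linear amines would undercount histamine and might assign part of it to cadaverine.

My other reading was on putting metals back into the enzyme SOD1. Metal content and activity recover, but cysteines can be oxidized along the way, possibly explaining why the preparation stops aggregating. My takeaway from both is that a treatment named for one reaction can yield several products, and an ordinary check may not distinguish them.

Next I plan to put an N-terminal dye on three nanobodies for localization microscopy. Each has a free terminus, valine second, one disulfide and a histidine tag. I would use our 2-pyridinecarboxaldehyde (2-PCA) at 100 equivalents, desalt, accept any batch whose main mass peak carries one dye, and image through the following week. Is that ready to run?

I am exposing three different surfaces to excess reagent and judging by weight alone. The histamine products all weigh the same, and my positional isomers would too. My acceptance test resembles the SOD1 metal count, which confirms addition while missing what else happened. I could overstate terminal labeling and blame dim staining on scarce antigen. Nor can I sum the forms, as with histamine, because I want only one.

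So it isn't ready. 2-PCAs can stay attached at sites other than the N-terminus or lysine. That is known from just one scaffold, so for nanobodies I merely suspect it, but specificity and lifetime must be established pair by pair.

I'll test two 2-PCAs and a triazolecarbaldehyde on small aliquots of each nanobody, taking spectra on either side of a 24-hour cold dialysis. Surviving double labels will send the single-label fraction for digestion and tandem MS. I'll then track loss for a week, dialyzing so that reattachment can't hide it, and adopt a common reagent only if all three pass.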